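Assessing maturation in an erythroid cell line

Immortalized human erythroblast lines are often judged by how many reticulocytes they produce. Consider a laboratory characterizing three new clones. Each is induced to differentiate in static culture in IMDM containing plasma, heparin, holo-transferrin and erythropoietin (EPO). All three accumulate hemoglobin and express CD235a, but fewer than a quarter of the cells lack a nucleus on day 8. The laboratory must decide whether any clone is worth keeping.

An enucleation rate reflects both the cells and their basal medium. IMDM differs from blood in its nutrient and salt concentrations, and supplementing it with 10% plasma does not remove the limitation. For primary erythroblasts, changing to human plasma-like medium (HPLM) can raise day 8 enucleation from about a quarter to half or more, and it also increases cell numbers. Testing supplements within IMDM cannot reveal this effect. The evidence is narrow, however, and a benefit in immortalized lines is unproven, so the bases should be compared directly before a clone is discarded.

First, divide each clone between IMDM and HPLM, holding induction, density, supplements and feeding constant. Treat primary erythroblasts from at least three donors in the same way as a reference.

Second, supplement both bases with 3 U/mL EPO, 500 µg/mL holo-transferrin and 2% human serum. These suffice for primary cells in HPLM, and less serum reduces enucleation. Insulin and heparin are unnecessary, although 4 U/mL heparin must be included if 10% plasma is used instead. Serum-free cultures need cholesterol, supplied as 10 µg/mL low-density lipoprotein or as 2.5 µM cholesterol with 0.1 mg/mL methyl-β-cyclodextrin.

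Third, renew the medium on days 3 and 6. Primary cells require EPO for only three days, but need serum and transferrin through day 6. Harvest near day 8, checking counts along the way because a line may follow a different schedule.

Fourth, measure the CD235a-positive, DRAQ5-negative fraction and confirm it on cytospins. Count viable cells without the extruded nuclei, which are smaller than about 7 µm. Yield per input cell equals the viable count multiplied by the enucleated fraction, divided by the number seeded.

A reproducibly higher yield in HPLM shows that the original assay underrated the clone. Poor yield in both bases, alongside good primary cultures, points toward the line itself. Every rate should be reported with its medium and day, since some longer IMDM protocols achieve high enucleation.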